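A leg bone can test clean while the spine has lost the gene. That's what stays with me about γGT-Cre, the mouse "kidney" driver. Its spinal activity possibly explains bent vertebrae that one would otherwise blame on the kidney.

I also read about a fly "brain" driver whose activation raises sleep and then lowers it. The apparent rebound probably comes from nerve cord neurons that it labels too. In both, an unchecked population may be getting its effects entered under another's name.

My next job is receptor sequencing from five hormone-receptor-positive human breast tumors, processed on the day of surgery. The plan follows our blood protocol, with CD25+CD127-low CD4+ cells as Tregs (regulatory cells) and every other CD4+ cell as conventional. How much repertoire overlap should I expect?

I'm also relying on a definition outside the place where it was checked, so it may sweep in strangers and their properties. My conventional gate is the driver, and its CD25+CD127+ corner could be the spine or cord. I expect overlap to read too high, perhaps suggesting a link between lineages where there is none.

That direction comes from a particular finding, so far in few patients: in breast tumors these double-positive cells can resemble activated Tregs and carry many of the shared clones. I can't predict the size. I'll sort them separately from CD25-negative cells and Tregs, compare FOXP3, CCR8, LAYN and CTLA4, and report three pairwise similarities per tumor.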